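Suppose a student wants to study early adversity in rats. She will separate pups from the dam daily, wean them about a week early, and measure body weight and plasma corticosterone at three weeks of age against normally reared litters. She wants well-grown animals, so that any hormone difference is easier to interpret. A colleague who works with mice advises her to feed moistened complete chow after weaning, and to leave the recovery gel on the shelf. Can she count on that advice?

She should follow it, though its track record is in mice, and her own growth records will have to confirm it for rats.

Here is what it achieves. When separated C57BL/6J pups are weaned at day 14 onto moistened complete chow, their weight and corticosterone at day 21 are close to those of dam-reared controls. They need no added gel. Give them recovery gel alone, and weight falls while corticosterone rises, possibly for lack of nutrients or simply of calories. Notice that chow protects growth and also leaves little or no hormone rise. Our student should not budget for a large one.

So what does she do? First, she writes one complete chow into the protocol and gives it, moistened, to every early-weaned litter. She records the product, formulation, amount and feeding days, along with any access to dry pellets.

Second, she runs a few litters alongside dam-reared controls, weighing the pups regularly with humane endpoints in place. If she wants to attribute anything to daily separation, she includes unseparated litters weaned early onto the same chow.

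Third, she estimates the hormone difference on that chow. For 80% power at a two-sided alpha of 0.05, she needs about 16 × (SD/difference)² litters per group, where SD is the standard deviation of litter means. She must not borrow a difference from gel-fed animals, even after shrinking it.

Fourth, if her project comes to depend on a hormone rise, she splits several separated litters between gel and chow at weaning. Higher values on gel than in both the chow pups and dam-reared controls would mean that the rise depends on diet.

For her present aim, the weights decide. If the chow-fed rats fall behind, she revises the feeding or the weaning age before going on. If they keep pace with controls, she fixes that diet for the whole study.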